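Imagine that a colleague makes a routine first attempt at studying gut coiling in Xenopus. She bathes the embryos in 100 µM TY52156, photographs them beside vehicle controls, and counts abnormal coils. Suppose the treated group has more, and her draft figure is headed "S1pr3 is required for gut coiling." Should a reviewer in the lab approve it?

What stands out is a mammalian label applied to frogs at 100 µM. In zebrafish embryos, that dose rescues S1pr1 overexpression but not S1pr3a overexpression. Frogs may behave differently, so misattribution is a risk to check. She should compare control and verified s1pr3 knockout embryos in vehicle and three or four doses spanning 1–100 µM, asking whether the drug mimics the knockout and adds nothing to it. Until then, change the heading to "TY52156 disrupts gut coiling."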